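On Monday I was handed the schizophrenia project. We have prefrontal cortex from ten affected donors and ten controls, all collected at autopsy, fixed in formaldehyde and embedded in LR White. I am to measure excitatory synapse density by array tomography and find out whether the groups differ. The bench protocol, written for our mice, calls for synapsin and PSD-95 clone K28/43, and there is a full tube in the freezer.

That tube is tempting, but matching the mouse processing won't make it work here. K28/43 gives sparse, essentially nonspecific labeling in embedded autopsy cortex, so I could end up comparing background with background. Its siblings still find PSD-95 in such tissue. I'll order K28/77 as my first choice, plus K28/74 and K28/37, and leave the protocol alone.

The pilot has to use these very blocks, since mouse sections would hide the failure. I'll titrate on serial 70 nm sections from several donors per group, with synapsin and an independent PSD-95 antibody. The autopsy evidence is limited and qualitative, so K28/43 gets a ribbon too.

After masking lipofuscin, I want to see puncta running through at least two sections, next to synapsin and clear of nuclei and inhibitory synapses. For each clone I'll count reference-confirmed synapses, then divide by volume for sensitivity and by its total puncta for specificity. The best on both goes on all twenty donors. If the affected group comes out lower, I'll believe it once a second working clone agrees.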